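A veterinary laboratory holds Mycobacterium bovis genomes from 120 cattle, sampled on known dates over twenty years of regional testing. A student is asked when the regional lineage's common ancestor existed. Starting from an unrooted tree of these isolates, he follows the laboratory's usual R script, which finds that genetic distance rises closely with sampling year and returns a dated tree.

**Question 1. The script calls rtt and then node.dating. Does the close trend justify its root?**

It does not. The root was selected to make that trend look good, by a regression that disregards the isolates' common descent. Such roots are wrong often enough to matter even under a strict clock, leaving branches too long or too short in time for their substitutions.

**Question 2. What should he run instead?**

He should use a program that finds the root while fitting the dates, namely BactDating, treedater or LSD. One option is `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` on a tree scaled in substitutions. Switching to TreeTime retains regression rooting, and supplying the correct rate does not cure it.

**Question 3. Suppose the original tree fails a posterior predictive check. Should he relax the clock?**

He should suspect the root first, comparing its position with that from the joint fit and repeating the check. If the new fit also fails, he should examine unusual branches and consider variable rates, recombination, population structure or insufficient temporal signal.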